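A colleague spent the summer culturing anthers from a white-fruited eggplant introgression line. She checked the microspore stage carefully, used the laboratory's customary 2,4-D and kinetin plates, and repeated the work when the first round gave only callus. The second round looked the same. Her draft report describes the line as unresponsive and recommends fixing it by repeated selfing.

The staging was careful, but both rounds tested the same medium, so the conclusion goes too far. Changing induction medium can turn a callus-only eggplant genotype into one that yields embryos directly in about a month. Before resorting to selfing, she should try half-strength MS containing 15 g/L sucrose, 2 mg/L zeatin riboside and no auxin, alongside her usual plates. Three replicates of 15 anthers on each, scored separately for embryos and callus, make a reasonable pilot. Success is uncertain outside the one family behind this recipe, but checking costs far less than generations of selfing.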